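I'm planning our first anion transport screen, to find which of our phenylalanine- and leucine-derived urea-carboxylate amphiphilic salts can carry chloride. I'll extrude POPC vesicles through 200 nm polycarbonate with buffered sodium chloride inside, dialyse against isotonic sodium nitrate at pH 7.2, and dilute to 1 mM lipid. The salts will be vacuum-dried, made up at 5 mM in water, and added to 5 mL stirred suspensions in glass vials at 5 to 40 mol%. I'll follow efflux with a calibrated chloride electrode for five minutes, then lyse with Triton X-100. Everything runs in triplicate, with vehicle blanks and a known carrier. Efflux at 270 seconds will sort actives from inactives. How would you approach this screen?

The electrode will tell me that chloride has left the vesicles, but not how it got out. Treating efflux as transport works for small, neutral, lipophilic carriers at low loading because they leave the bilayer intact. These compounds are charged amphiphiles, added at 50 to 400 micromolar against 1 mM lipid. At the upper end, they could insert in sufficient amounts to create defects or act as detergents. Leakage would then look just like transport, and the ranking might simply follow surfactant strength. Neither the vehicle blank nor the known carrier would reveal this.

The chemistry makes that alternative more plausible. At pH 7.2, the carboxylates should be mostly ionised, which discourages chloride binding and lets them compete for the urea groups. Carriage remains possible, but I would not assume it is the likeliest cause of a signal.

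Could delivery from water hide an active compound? The same attraction between carboxylate and urea can link neighbouring molecules, and in water their hydrophobic groups give them further reason to cluster. At 5 mM, much of a salt could sit in assemblies that I cannot assume will come apart within 270 seconds. If transport is modest to begin with, poor delivery could reduce it to the blank. The known carrier says nothing about whether these salts reach the membrane. This is the costlier error, because a leaky hit can be exposed in follow-up work, whereas a false negative is discarded for good.

DMSO should discourage that clustering and so makes a safer starting solvent. Results from aqueous stocks vary between assays, however, so the effect has to be checked here.

I would screen from 5 mM stocks in neat DMSO, added without aqueous predilution, with the water stocks run alongside. A 100 microlitre addition gives 10 mol% and about 2% DMSO, and leakage in volume-matched blanks would set my highest dose. A salt counts as inactive only if both routes fail. I would then test hits for calcein release at their active loadings to exclude gross membrane damage.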